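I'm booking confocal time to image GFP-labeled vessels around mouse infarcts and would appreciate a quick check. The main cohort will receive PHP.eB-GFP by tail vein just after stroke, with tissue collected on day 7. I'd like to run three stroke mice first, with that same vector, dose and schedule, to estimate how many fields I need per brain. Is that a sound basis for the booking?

Yes. Reporter pilots can mislead when the main experiment sends a different cargo through the blood to injured tissue. Switching to NeuroD1-GFP, for example, takes the day-7 endothelial share from about half to about 1%. Your cargo and conditions stay the same, so you are already piloting the actual construct.

Run the three mice, confirm vessel identity with CD31, and count usable labeled vessels per field around the infarct. Divide your target count per brain by that average, allow for variation between mice, and book the microscope accordingly.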